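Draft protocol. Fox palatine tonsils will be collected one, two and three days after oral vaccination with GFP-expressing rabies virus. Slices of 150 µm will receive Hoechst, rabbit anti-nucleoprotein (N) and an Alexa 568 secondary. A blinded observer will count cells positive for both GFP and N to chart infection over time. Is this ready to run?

Comments. The scoring rule demands two signals at once. Such a rule works only as long as the less durable signal lasts, so it can grow stricter as samples age.

In these tonsils the markers agree on day 1. From day 2, N accumulates while some strongly stained cells lack GFP, probably because the soluble reporter is lost faster. Requiring both would depress the later counts and exaggerate clearance. Amend the scoring before starting:

1. Set an N threshold from unvaccinated tissue and secondary-only controls.
2. Locate foci using the N channel alone.
3. Count nucleated cells with cytoplasmic N above threshold as infected, regardless of GFP.
4. Measure GFP afterward, reporting double-positive, N-only and GFP-only cells per animal and day.
5. Divide all N-positive cells by the total volume surveyed, empty regions included.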